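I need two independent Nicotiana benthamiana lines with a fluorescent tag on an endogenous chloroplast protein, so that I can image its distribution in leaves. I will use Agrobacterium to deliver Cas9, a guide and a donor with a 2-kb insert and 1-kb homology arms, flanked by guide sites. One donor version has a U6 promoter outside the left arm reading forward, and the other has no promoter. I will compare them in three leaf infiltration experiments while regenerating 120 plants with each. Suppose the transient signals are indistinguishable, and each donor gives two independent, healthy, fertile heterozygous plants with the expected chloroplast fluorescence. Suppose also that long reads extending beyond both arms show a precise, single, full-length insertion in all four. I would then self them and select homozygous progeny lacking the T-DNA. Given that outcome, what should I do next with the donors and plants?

Chloroplast fluorescence alone would leave me wondering whether the donor had landed somewhere else and acquired a transit peptide. Long reads extending beyond both arms establish that the tag is at the intended gene, and they exclude the partial insertions and tandem copies that junction PCR can miss. A regenerated plant could still be chimeric, but selecting progeny will establish inheritance directly.

Could the U6 promoter have left a lasting difference? Transcription might make the donor more accessible for repair, yet RNA matching the homology arm could also provoke silencing of the very gene I want to see. The facts give little support to either effect. Transient signals are indistinguishable, and plants from both donors fluoresce as expected. The promoter lies outside the arm, so a precise insertion excludes it, and segregating away the T-DNA removes that source of RNA. Methylation can sometimes outlast its trigger, but I have no sign of it to pursue.

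Two successes among 120 plants for each donor are too few to establish equal efficiency, as a severalfold difference could hide in those counts. Resolving that would take many more regenerations, however, and would not improve the lines. I need two independent insertions and already have four with the same verified structure.

What the heterozygotes cannot tell me is whether the tagged protein works normally, because the untagged allele could cover a defect. Homozygotes will be more informative, although a second gene copy in this allotetraploid may still provide cover. That is an ordinary limit of tagging, and healthy plants with the expected localisation give me no particular reason for alarm. With one unlinked T-DNA locus, about one seedling in sixteen should have the genotype I want, which is manageable.

I will store both donors, end the comparison and self all four plants. From the homozygous, T-DNA-free progeny, I will take two independent lines that retain normal growth and fluorescence, whichever donor produced them. I am fairly confident that these will serve for imaging.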